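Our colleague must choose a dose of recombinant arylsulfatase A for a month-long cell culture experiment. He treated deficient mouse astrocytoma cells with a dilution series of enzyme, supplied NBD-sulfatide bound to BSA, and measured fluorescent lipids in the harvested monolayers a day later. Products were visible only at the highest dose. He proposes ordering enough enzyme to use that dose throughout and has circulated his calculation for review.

The order should wait, because lower doses may work without registering in this assay. BSA delivers sulfatide poorly, and most of the fluorescent product then passes out of the monolayer. Both effects can make the minimum effective dose look higher than it is.

Two changes matter most. He should deliver the lipid with FuGENE HD, a cationic transfection reagent that probably binds negatively charged sulfatide much as it binds DNA, and he should read turnover from the chase medium. The new carrier should raise uptake roughly three- to fourfold. Other transfection reagents are not necessarily as effective or as well tolerated.

Support for that gain is narrow, so he should first check both carriers for viability and cell-associated NBD-sulfatide per milligram of protein. Serum content, complexing time and reagent ratio need settling at the same time. Microscopy should show label in perinuclear vesicles, since extraction cannot distinguish internalized lipid from surface deposits.

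He can then repeat the dose series in subconfluent 35 mm dishes. Each receives 5 nmol of dried NBD-sulfatide, taken up in 1.5 µL methanol and combined with 1.5 µL FuGENE HD, in phenol red-free medium. A 6-hour incubation at 37 °C is followed by a wash and 18 hours in fresh medium.

That final medium goes onto a conditioned C18 column. He should rinse with 4 mM hydrochloric acid, elute with 1:1 chloroform/methanol, dry, and redissolve. Thin-layer chromatography in 190:9:1 chloroform/methanol/acetic acid separates the lipids, which he can identify against NBD-labeled sulfatide, galactosylceramide and fatty acid. Scanning near 473 nm excitation and 537 nm emission detects roughly 10 fmol per band.

Untreated deficient cells should release almost no product, while wild-type cells provide a positive reference. He should base the order on the lowest dose that gives the turnover he needs, confirming that the products include galactosylceramide, because fatty acid alone does not prove that the enzyme acted.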